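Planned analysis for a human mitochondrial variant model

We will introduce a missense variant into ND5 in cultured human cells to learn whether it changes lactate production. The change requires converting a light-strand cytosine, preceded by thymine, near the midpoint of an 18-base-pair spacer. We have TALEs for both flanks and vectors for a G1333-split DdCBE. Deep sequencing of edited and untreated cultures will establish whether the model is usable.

We will fuse G1333-C to the heavy-strand TALE, which recognizes the strand opposite our cytosine, and G1333-N to the light-strand TALE. Leaving this to chance could favour the wrong strand and make the variant seem hard to install. The preference comes from mouse cells, so we will verify it against the reverse arrangement in sorted human cells after one week. Should non-target cytosine conversion across mitochondrial DNA exceed untreated levels, we will reduce expression using a 3′ hammerhead ribozyme, T2A linkage or both, aiming for background while confirming that enough intended editing remains.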